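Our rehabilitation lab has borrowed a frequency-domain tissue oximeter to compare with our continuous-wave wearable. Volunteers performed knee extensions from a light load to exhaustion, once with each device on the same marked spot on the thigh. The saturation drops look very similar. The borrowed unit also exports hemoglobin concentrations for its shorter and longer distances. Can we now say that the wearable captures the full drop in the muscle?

Measure adipose thickness at the marked spot in every volunteer, and test whether it predicts the drop on each device before making any claim.

Both instruments look through the same fat. Multi-distance measurements largely cancel a thin absorber such as pigment, because it barely alters the slope of log amplitude against distance. Fat takes up part of the sampled volume in either technology. Its saturation is close to muscle's at rest but changes less during work, so two devices can agree while both understate the drop.

1. Record thickness with ultrasound or skinfold calipers, using one technique throughout. Include the leanest volunteers, since a few millimeters can matter.
2. For each distance pair with concentrations available, calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT. These signals include myoglobin. Use the wearable's reported saturation if that is all it provides.
3. Subtract saturation at exhaustion from saturation at the light load. Rest is a less suitable baseline because starting to move may alter tissue geometry and blood flow.
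4. On the borrowed unit, calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive result suggests that the longer distances reach more muscle beneath a layer poorer in hemoglobin.
5. For every device and pair, plot and fit fall = a + b × thickness, and report b with its confidence interval. Negative slopes support dilution, but examine sex and fitness as alternative explanations. Flat slopes are inconclusive with few volunteers or similar thicknesses.

If thicker fat goes with smaller drops, report that the devices agree but are probably both attenuated, and account for thickness when comparing people. Without thickness data, state that fat's contribution is unknown.

The supporting evidence is sparse and correlational, so check this in your own setup. Neither device provides a muscle-only reference, which means your comparison cannot supply a correction factor.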